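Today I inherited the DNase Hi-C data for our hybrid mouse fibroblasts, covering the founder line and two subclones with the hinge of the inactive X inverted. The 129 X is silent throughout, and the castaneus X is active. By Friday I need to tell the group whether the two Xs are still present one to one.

A quick total of all reads could make me report an Xi gain that never happened. Cis pairs inflate the Xi, possibly more after inversion, so dividing by the founder won't reliably rescue the estimate. I'll use only pairs joining different chromosomes, dropping X–X pairs and genotyping each end independently. Within each library, I'll divide the X's 129/castaneus count ratio by the pooled ratio for autosomes that aren't outliers. I'll suspect a real change only if that trans value departs from 1 beyond the autosomal scatter, and then I'll check genomic DNA.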